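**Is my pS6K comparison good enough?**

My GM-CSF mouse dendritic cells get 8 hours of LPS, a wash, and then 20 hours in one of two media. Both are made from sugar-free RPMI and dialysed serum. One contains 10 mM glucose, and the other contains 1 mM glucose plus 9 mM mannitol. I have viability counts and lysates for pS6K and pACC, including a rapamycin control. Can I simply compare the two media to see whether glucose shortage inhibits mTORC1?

Yes. A replacement causes trouble when it lets cells maintain their energy supply. Galactose does this in activated dendritic cells, where respiration rises, AMPK stays quiet and mTORC1 keeps signalling without glucose. Your replacement is mannitol, which these cells do not appreciably metabolise. It only balances osmolarity, so your 1 mM arm is a real glucose shortage.

Run the comparison as planned. Provided viability holds, pS6K dropping towards the rapamycin level while pACC rises supports the ordinary reading that glucose shortage inhibits mTORC1 at this time point.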